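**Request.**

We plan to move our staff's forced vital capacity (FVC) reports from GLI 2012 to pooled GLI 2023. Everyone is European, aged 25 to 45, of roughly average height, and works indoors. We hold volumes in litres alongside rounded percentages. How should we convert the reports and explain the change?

**Reply.** Rounding errors needn't concern you, since you have the original volumes.

Pooling can distort comparisons when membership shifts, much as extra females in a fly sample make slow-growing wing cells seem rescued. To reverse the expected change here, it would have to lift the pooled prediction above the European one. With average heights, that happens after about 78 in women and 91 in men, probably because constant group weights leave large-lunged Europeans dominant in the oldest data.

Your staff are decades younger, in the range where pooled predictions do lie between the group values. Divide each volume by its GLI 2023 prediction and multiply by 100. Send everyone the standard explanation that their percentage rises because the reference is lower.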